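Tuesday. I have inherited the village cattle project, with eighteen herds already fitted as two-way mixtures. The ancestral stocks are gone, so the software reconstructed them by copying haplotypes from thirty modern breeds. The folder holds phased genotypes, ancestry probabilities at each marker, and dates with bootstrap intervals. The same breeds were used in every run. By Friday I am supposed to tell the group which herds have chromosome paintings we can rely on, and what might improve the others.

The natural first move is to sort herds by Fst between their two ancestral stocks and trust the top ones. But the software only sees those stocks through modern breeds. Two distant ancestors could look alike if each breed sits equally far from both, so that ordering may tell me next to nothing. I need Rst, which captures how differently the breeds relate to them.

I'll give every segment to its likeliest ancestor to build partial genomes, a and b. Any herd with hardly any minor ancestry gets parked, as its Fst would be nonsense.

Then I need Fst for a against b, and for each against every breed p. The number of reconstructed haplotypes varies by marker, so I'll use Weir–Cockerham with per-site counts and divide the summed numerators by the summed denominators.

The key calculation is [Fst(a,p) − Fst(b,p)]² / (0.5 × [Fst(a,p) + Fst(b,p)]), averaged over breeds. That is Rst. There is no accepted pass mark, but the shared breed set lets me rank herds.

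Beside it goes expected accuracy, approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] for haploid probabilities X at G markers. For diploid calls I'll use X = X₁ + X₂ and put an extra 2ΣX₁X₂ in the denominator.

What would I advise? If accuracy and Rst are both low, particularly with well-separated ancestors, we should look for better donors. If accuracy is low despite high Rst, I'd suspect ancient mixing or a tiny minor share. For the bottom herds, I'll see whether both ancestors have the same nearest breed, and get dates by another method. Tight intervals could surround a date that is far too recent.

The accuracy figure also takes the model on trust, so I'll simulate mixtures, remove their true parents from the donors, and see how much it flatters them. Rst is only a rough guide, and its support comes from limited human data, so those simulations should also show whether it helps in cattle.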